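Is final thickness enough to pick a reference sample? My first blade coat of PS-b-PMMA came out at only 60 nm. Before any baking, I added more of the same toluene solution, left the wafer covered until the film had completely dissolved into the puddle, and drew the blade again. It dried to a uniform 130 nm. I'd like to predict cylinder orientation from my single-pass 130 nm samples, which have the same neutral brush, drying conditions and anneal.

Yes, those are the right references. You would need more care if the first coat had stayed solid under the second. Such layers seem to order individually before they merge, which can set a lasting orientation unlike that of one thick coat. Yours dissolved completely, so all the polymer was recast from one liquid and no internal boundary remains. Expect the orientation of your other 130 nm films, run your normal anneal, and confirm it with your routine cross-section. The earlier 60 nm thickness plays no part in the prediction.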